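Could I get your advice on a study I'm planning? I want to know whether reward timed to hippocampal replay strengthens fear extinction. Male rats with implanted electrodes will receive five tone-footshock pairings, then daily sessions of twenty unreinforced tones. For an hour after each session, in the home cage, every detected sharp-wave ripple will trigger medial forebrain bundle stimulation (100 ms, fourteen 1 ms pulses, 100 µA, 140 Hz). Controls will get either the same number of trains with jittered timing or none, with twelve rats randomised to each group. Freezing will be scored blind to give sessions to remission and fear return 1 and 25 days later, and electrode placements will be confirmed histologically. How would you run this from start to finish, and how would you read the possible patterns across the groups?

Ripples cluster in non-REM sleep, so could stimulation act by disturbing sleep? To mimic a replay effect, it would have to disturb the two stimulated groups differently. They get identical trains in the same hour, and jittering by a fraction of a second after each detected ripple keeps those trains in the same sleep state. That comparison therefore isolates timing.

I'd implant, allow a week or so for recovery, confirm the stimulation is rewarding and set ripple thresholds. Then condition, randomise and run extinction in a different context, stimulating after each session until a predefined remission criterion is met. Test at 1 and 25 days, and apply histological exclusions blind. Compare sessions to remission by survival analysis and fear return with a mixed model.

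If both stimulated groups improve equally, stimulation helps regardless of timing. If all three match, there is no detectable benefit. If ripple-triggered rats remit sooner than both controls, replay-timed reward strengthens extinction, and lower freezing at day 25 means the benefit lasts.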